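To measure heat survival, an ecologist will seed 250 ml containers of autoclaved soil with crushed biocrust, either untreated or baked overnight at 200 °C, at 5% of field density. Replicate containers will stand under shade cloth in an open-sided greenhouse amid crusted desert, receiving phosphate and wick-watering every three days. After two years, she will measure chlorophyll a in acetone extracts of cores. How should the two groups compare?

Chlorophyll a in an acetone extract measures the photosynthetic biomass in a core, whatever its origin. It reports survival of an inoculum only if that inoculum is the sole important source of growth. Dry biocrust tolerates desert surface temperatures, but a night at 200 °C should kill its cyanobacteria, algae and mosses and destroy most of their chlorophyll. In isolation, the untreated crust would regrow and the baked crust would stay near zero.

These containers are not isolated, however. Autoclaving only makes the soil sterile at the start, and an open-sided greenhouse amid crusted desert will receive dust carrying viable cyanobacteria and crust fragments, which pass easily through shade cloth. Could so small an input rival a 5% inoculum? Here it could, because the arrivals multiply. Shade, phosphate and regular water favour them, and some can fix their own nitrogen. Even with a rough doubling time of a month, two years allows about 24 doublings, while ten already give a thousandfold increase. The untreated inoculum needs only four or five to reach field density, after which its growth will slow as surface space and light become limiting. Sharing the same dust therefore does not preserve the difference between groups, since the baked containers have time to catch up.

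Both groups will probably develop crusts with substantial chlorophyll a. The untreated group should lead in the early months, but after two years the baked group may be similar or only somewhat lower. Its chlorophyll would reflect colonisation from the air and would be no evidence of surviving 200 °C.

To measure survival, she should incubate both inocula in closed, illuminated, sterile vessels and follow growth over weeks to a few months. Any greenhouse trial needs uninoculated autoclaved soil alongside it, and she should expect those blanks to turn green much as the baked treatment does.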